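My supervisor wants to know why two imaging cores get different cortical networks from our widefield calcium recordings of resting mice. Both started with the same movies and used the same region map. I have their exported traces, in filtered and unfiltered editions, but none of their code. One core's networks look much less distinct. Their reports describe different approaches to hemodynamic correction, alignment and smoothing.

It's tempting to blame hemodynamic correction straight away, but those reports only tell me what the cores intended. ABIDE, the public fMRI collection, offers "filtered" NIAK series that equal the unfiltered ones, alongside three pipelines whose band-pass did run. I could be holding an equally uneven pair.

So what would the traces show? Within each core, I can take the maximum absolute difference between editions for every mouse. A zero means the setting had no effect, though both editions might be filtered. To settle that, I need spectra, with the frequency axis set by the per-channel frame rate. I'll look for a steep fall beyond the upper cutoff, since bleaching correction could explain missing slow power.

If the cores differ there, I'll compare their truly unfiltered traces. For each mouse and network, I'll compute the difference between cores in arctanh(r), then see how far it has moved from the original gap. That movement is my estimate of filtering's share. I can't borrow its size from fMRI.

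If both filters check out, I'll ask for reruns that change one documented step at a time.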